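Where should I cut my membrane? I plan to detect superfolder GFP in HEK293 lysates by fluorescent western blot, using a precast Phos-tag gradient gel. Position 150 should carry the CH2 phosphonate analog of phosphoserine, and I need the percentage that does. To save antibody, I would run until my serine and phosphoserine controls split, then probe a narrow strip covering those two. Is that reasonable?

Best answer: On 8% Wako Phos-tag gels, GFP with the analog at 150 migrates much more slowly than either of your controls. It is already distinct when those two still form one band. The phosphonate's higher second pKa might lead you to expect it between them, but a strip cut on that assumption could discard the very protein you want to count.

Keep the membrane whole. That order isn't established for your gradient formulation, so begin by loading serine, phosphoserine and analog standards made in E. coli on two identical gels. Stop one early, and let the other continue until phosphoserine leaves serine. This locates the analog and shows whether it spreads with time, as it may. Wash the gels with EDTA before transfer, as usual for Phos-tag blots.

If the analog sits well above both, use the early stop for your lysates and leave the two controls merged. With the signal in the linear range, divide the high band that matches the analog standard by the sum of the high and low bands.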